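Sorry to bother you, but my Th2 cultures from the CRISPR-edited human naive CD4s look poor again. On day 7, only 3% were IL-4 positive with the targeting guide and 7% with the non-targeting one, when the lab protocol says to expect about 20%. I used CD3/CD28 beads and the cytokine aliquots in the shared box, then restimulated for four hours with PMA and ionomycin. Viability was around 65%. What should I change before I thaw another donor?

I'd replace the cytokines first, especially the IL-4. Your non-targeting control is well below the expected 20%, so something is wrong across the culture, and shared aliquots of uncertain age are the easiest suspect. Make single-use aliquots of fresh human IL-4 with carrier protein. Use 20 ng/ml, with IL-2 at about 50 U/ml and anti-IFN-γ at 5 to 10 µg/ml, and replenish them every two to three days.

Editing stress comes next, since 65% viability is a little low by day 7. If you're electroporating RNPs, try activating for 48 hours in polarising medium at one bead per cell, removing the beads before the pulse, and adding warm medium immediately afterwards. Return the cells to the cytokines and keep them around 0.5 to 1 million per ml.

The readout could also be underselling them, because IL-4 is hard to detect in human naive cultures after one week. Check that brefeldin A or monensin went in, restimulate for five to six hours, and gate on live cells. Add GATA3, IL-13 and IFN-γ to the panel. High GATA3 with little cytokine points to restimulation or timing, whereas plenty of IFN-γ suggests poor blockade or memory cell contamination.

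Before using a valuable donor, run a small plate of any spare naive cells, comparing old and fresh cytokines in both untouched and non-targeting cells. If fresh cytokines rescue both, you have your answer. If only untouched cells do well, use a gentler pulse or less RNP. If everything stays low, restimulate on day 7 and polarise for a second week, which human cells often need, and ask whether the protocol's 20% came from one round or two.

The 3% versus 7% could be a real effect of your gene, so save a pellet to check editing efficiency. Donors vary a lot, and once the control is working you'll want paired comparisons in at least three.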